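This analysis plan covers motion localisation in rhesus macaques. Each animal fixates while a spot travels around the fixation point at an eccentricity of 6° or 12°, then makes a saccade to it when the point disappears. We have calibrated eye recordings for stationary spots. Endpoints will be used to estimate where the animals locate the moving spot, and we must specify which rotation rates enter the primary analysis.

Eligible conditions must support a gain (saccade amplitude over orbit radius) of at least 0.85. Successful tracking is insufficient, because saccades fall substantially short at rates that attention follows comfortably. Since the shortfall appears to depend mainly on linear speed, we provisionally cap that at 20°/s. Dividing by circumference gives about 0.53 rev/s at 6° and half that at 12°.

These values rest on limited human evidence. Before fixing them, we will measure each animal's gain above and below both caps, retaining short saccades, and check whether radius matters beyond linear speed.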